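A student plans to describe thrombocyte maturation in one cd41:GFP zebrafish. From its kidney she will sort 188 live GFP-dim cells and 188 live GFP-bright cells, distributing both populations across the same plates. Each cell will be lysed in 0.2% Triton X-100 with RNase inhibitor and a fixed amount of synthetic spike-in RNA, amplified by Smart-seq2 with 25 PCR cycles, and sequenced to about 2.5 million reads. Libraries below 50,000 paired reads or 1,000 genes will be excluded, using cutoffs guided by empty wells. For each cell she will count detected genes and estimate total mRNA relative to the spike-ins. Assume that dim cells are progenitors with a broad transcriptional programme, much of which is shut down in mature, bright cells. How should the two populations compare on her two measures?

A cell in this experiment is released from the kidney, strained, held in buffer and driven through a sorter before landing in detergent. Thrombocytes respond to injury and shear, so some may activate along the way, and either population may induce stress genes. To obscure the comparison, however, handling would have to add or remove a large share of the transcriptome. During an ordinary cold wait of roughly an hour, transcription and decay are both slow, and activation mostly uses existing proteins. A mature cell will not reopen its progenitor programme in that time.

In the well, Triton releases the cell's mRNA into RNase inhibitor, and from then on it shares every reaction with the spike-ins. A progenitor contributes many transcripts from many genes. A mature thrombocyte, still nucleated but small and with little cytoplasm, contributes fewer. Strong expression of its specialised genes is unlikely to replace everything it has shut down. Twenty-five PCR cycles add noise and may even out library yields, but cellular and spike-in molecules are amplified together, so their ratio still reflects the starting content. Equal sequencing depth likewise leaves that ratio intact.

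The mature cell might finally be mistaken for a failed well because it contains so little RNA. Excluding such cells would narrow the difference, but erasing it would require the surviving bright cells to resemble progenitors. A 1,000-gene cutoff lies well below the several thousand genes roughly expected of a progenitor, so it should only trim the low end. The number excluded from each gate will show how much trimming occurred.

The bright cells should therefore show both fewer detected genes and less total mRNA than the dim cells, with a larger fraction of their reads coming from spike-ins. Some overlap is expected because maturation is continuous, and poorer detection at low input may somewhat enlarge the gap in gene counts, but the direction on both measures reflects real biology in this fish.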